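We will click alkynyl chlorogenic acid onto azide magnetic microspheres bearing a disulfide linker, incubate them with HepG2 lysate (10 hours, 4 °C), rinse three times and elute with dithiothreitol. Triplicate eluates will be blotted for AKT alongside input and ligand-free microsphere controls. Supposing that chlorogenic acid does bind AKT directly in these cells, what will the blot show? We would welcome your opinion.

The expected result is an AKT band at about 60 kDa in the input and in all three chlorogenic acid eluates, with little or none from the ligand-free microspheres. The immobilised compound captures AKT, and dithiothreitol cuts the linker to release the ligand with its bound protein. This gentle elution also tends to leave behind proteins adsorbed to the bead surface, which helps keep the control clean.

The point worth weighing is that the bait is a derivative of chlorogenic acid. Could the alkyne change what it binds? To erase the band, the modification would have to remove an essential contact, or attach the compound by a part that lies buried in AKT. That is possible for any affinity probe, but an alkyne is a small addition, the linker holds the ligand away from the surface, and chlorogenic acid can be derivatised at its quinic acid end with the caffeoyl group left intact. Nothing described suggests an obstructive attachment. A moderate loss of affinity would also be tolerated, because the beads present a high local ligand concentration and ten hours is ample for binding. It would more likely weaken the band than abolish it.

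The opposite worry, that the tag creates binding which the parent compound lacks, matters when searching for unknown targets. Here direct binding is the premise, so it does not alter the prediction. Changes in cell uptake caused by the tag are likewise irrelevant in a lysate.

The straightforward expectation therefore holds. The blot should show reproducible enrichment of AKT in the chlorogenic acid eluates over the ligand-free controls. The band may well be weaker than the input, depending on the fractions loaded, since a pull-down usually recovers only part of the available protein.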